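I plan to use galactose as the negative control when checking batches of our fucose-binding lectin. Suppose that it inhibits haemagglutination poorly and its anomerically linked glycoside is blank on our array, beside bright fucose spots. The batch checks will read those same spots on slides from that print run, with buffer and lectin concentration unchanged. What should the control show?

Inactive protein is the usual worry with negatives, but bright fucose spots would exclude it.

You would also be trusting two agreeing tests, which misleads when both overlook something that matters to the intended use. Here both would miss a separate pocket that buries the anomeric hydroxyl: the linker keeps tethered sugar out, and free sugar entering it displaces no red cells. Free galactose could thus bind as tightly as fucose.

For that to spoil a control, however, the control must be free sugar. Yours is the very glycoside tested, under the same conditions, so the array answers your question directly. Expect background signal from galactose and strong signal from fucose in every good batch. Go ahead, and label the control "immobilised galactoside".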